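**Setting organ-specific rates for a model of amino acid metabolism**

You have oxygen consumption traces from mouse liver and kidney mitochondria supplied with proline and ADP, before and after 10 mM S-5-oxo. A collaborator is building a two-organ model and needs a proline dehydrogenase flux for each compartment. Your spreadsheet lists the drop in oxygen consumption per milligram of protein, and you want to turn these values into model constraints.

The kidney value rests entirely on S-5-oxo, whose effect depends on the tissue. At 10 mM it inhibits proline respiration in mouse liver mitochondria but leaves kidney respiration essentially unchanged. Your subtraction could give the model a kidney with no proline dehydrogenase (ProDH) flux, although the enzyme is active. Remeasure both organs with tetrahydro-2-furoic acid (THFA), which works in both.

1. Record respiration with 5 mM proline and 2 mM ADP. Leave out glutamate and malate, which mask the proline signal, and succinate, which acts synergistically with proline.
2. Apply THFA at 2, 5 and 10 mM. Keep proline fixed, since the two compete.
3. Check the enzyme at those same doses. Incubate 0.25 mg mitochondria with 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C, including an uninhibited control.
4. Add half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Wait 30 minutes and read at 440 nm against a proline-free blank. Product in mM equals absorbance / (2.58 × path length in cm).
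5. Verify that proline-driven polarization survives rotenone and atpenin A5 but is lost with myxothiazol.

Give your collaborator the THFA-sensitive rates, along with the assay conditions. Because inhibition may be incomplete, treat them as lower estimates of ProDH-dependent respiration under those conditions. Do not set the kidney flux to zero because S-5-oxo failed.

The tissue difference is unexplained, and the evidence comes from one laboratory. You can check it by running both inhibitors on portions of each preparation, with liver as the positive control for S-5-oxo.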